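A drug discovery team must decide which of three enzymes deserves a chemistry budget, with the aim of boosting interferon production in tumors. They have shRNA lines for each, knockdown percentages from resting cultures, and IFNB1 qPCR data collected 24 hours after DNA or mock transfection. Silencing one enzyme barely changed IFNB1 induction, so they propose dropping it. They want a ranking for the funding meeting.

Suppose, as a rough approximation, that the observed gain equals S × (1 − R), where S is suppressive strength and R is the target fraction remaining. Funding should follow S, yet the gain vanishes as R approaches 1, however large S is.

Resting cultures cannot supply R, because limited evidence shows that transfected DNA can restore silenced mRNA within a day, even with controls unaffected. So measure each target in the stimulated harvest, dividing its normalized knockdown level by its control level. Leave any rebounding enzyme unranked until a knockout or acute inhibitor has tested it.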